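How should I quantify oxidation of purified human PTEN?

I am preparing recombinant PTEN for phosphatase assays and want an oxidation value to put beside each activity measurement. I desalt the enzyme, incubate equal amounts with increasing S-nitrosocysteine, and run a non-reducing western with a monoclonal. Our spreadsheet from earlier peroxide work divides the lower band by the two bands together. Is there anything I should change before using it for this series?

Change the denominator: divide the reduced band by a protein stain of the same lane, loading enough enzyme to stain reliably. Call that R, and report percent loss as 100 × (1 − R_dose/R_untreated).

Your spreadsheet assumes that every form of PTEN gives equal antibody signal. With S-nitrosocysteine, some oxidized enzyme can become nearly invisible, probably through epitope masking. You could end up pairing a large activity loss with a falsely small oxidation value.

To establish that fading means oxidation, denature each reaction in SDS, remove leftover donor and any alkylator, and make three aliquots. Include untreated enzyme. Give them vehicle, 20 mM ascorbate or 20 mM DTT for 30 minutes at 25°C under foil. Stop with non-reducing loading buffer containing 100 mM maleimide and run them together. If DTT restores the band and ascorbate does not, a disulfide is likely. Ascorbate rescue suggests S-nitrosation, and a known S-nitrosothiol will show whether that reagent works.

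This behavior comes from one antibody used on rat cells, so purified enzyme may differ. Keep your spreadsheet if both bands resolve and always total the DTT signal.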